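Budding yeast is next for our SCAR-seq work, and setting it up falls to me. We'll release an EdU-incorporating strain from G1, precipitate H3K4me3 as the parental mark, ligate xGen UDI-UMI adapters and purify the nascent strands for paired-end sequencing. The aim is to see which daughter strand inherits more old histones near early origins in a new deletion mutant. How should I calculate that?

I'll be inferring the identity of an original strand from the orientation of its copies. Wherever that is done, one wrong assumption about the copying exchanges the two possible answers, and the data look equally clean either way.

My instinct is to sketch the adapter, decide that read 1 matches the nascent strand, and take forward minus reverse over the total. But in mouse SCAR-seq, these adapters are reported to read out the complement. If that carries over, I'd assign the deleted gene to the wrong recycling pathway. I wouldn't expect the species to matter, but the cause is unknown and I'm adapting the protocol, so for yeast this remains a suspicion.

I'll start with (R − F)/(R + F), where F and R count forward and reverse read 1 alignments, and allow no second swap in the code. Alongside the deletion I'll process an mcm2-3A strain, whose parental histones are known to favour the leading strand, using the same adapters and scripts. It should score negative left of origins and positive to their right. If it shows the reverse, I'll switch the sign for all the yeast samples.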